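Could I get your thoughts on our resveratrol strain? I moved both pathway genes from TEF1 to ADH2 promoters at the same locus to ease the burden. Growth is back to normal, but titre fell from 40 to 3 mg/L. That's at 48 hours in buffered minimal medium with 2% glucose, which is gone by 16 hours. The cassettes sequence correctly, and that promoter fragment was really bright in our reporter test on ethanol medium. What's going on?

My best bet is that ADH2 is barely switching on. It can be very strong in cells grown on ethanol yet weak after glucose runs out in minimal medium, possibly because it starts when cells have little capacity left to make protein. Your reporter test skipped that transition, and normal growth may just mean very little enzyme.

1. Check induction first. Run the reporter in your exact production conditions, measuring fluorescence, OD and ethanol at 8, 16, 24, 48 and 72 hours. If it stays dim, change promoter. To keep ADH2 instead, use baffled flasks at 10 to 20% fill and add amino acids or 1% yeast extract if ethanol lingers. If ethanol disappears early, feed 1% more.
2. Precursors may be scarce once growth slows. If the reporter is bright, add about 0.5 mM p-coumarate at 24 hours, or check what remains if you already feed it. A rescue points to aromatic supply, while leftover substrate suggests limiting malonyl-CoA or enzyme. Confirm both enzymes are present before trying deregulated Acc1.
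3. You may simply be harvesting early. Follow titre to 96 hours, extracting whole broth and protecting samples from light.

For a 48-hour harvest I'd try the SSA1 promoter first, with HXT7 alongside. Both start rising before glucose is gone, but HXT7 peaks earlier and better suits a one-day batch. SSA1 responds to stress and may leak early, and brightness doesn't guarantee product, so compare both growth and titre.

I'd run the reporter alongside the production strain in your current medium and YPD, with TEF1 as the benchmark. If production really depends on glucose growth, try a moderate constitutive promoter, or return one gene at a time to TEF1 to find which causes the burden.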